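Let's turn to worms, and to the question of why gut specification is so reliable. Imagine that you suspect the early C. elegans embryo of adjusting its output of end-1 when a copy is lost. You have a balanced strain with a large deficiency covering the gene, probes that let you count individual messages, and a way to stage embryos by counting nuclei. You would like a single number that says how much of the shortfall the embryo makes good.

Most of you would pick deficiency hermaphrodites, add normal males, and compare the one-copy offspring with wild type. It is the easiest mating to set up. But those hermaphrodites make their oocytes with a half dose of every gene under the deficiency. An altered oocyte can raise the expression of a gene that only the embryo transcribes, and you would credit that rise to compensation. A partial recovery could pass for a full one, whether you scored ten embryos or a thousand.

Here is what to do. Begin by reading through the deleted genes for anything with a maternal role. Then set up the mating on which your answer will rest: deficiency males with normal hermaphrodites. For controls, mate normal males to hermaphrodites of that very same genotype. Now everybody starts from the same kind of oocyte. Alongside these, run the mating you first thought of, and do both directions for any important mutant. Remember that hermaphrodites also fertilize themselves, so identify cross progeny and copy number independently of your message counts.

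Next, work out R for each direction, meaning the average count with one copy over the average with two. Double it and subtract one, and you have the fraction made good. Bootstrap over embryos to put intervals on each R and on the gap between them. If that gap is confidently small, the carrier parent hardly matters. If it isn't, show both values and draw your conclusion from the deficiency fathers. Should those males refuse to mate, label the maternal result provisional.

If you have an allele that yields normal message but dead protein, use it to test the assay. Expect a ratio near one half if compensation depends on feedback, though you can get that even when a maternal effect exists.

I should add that this warning rests on limited work in flies. Only your own reciprocal matings will show the size and sign of any shift in worms.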